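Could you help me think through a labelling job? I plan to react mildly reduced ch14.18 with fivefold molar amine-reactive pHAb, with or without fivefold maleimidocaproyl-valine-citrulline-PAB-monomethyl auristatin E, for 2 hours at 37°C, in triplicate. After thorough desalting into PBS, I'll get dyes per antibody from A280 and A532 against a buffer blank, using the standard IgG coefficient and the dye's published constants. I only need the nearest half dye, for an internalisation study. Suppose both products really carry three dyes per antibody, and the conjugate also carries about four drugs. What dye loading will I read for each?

Your calculation gets the dye concentration from A532, subtracts the dye's contribution from A280, and treats the remainder as antibody. The drug-linker isn't included in that correction, so the question is whether it absorbs enough to move the result.

At 532 nm it contributes nothing, because neither the auristatin nor the linker has a visible chromophore. It does absorb in the ultraviolet, mainly through the aminobenzyl group, but that band peaks near 248 nm and only its tail reaches 280 nm. A rough extinction coefficient there is 1,500 M⁻¹ cm⁻¹ per drug-linker. Four of them add about 6,000 M⁻¹ cm⁻¹, against about 210,000 M⁻¹ cm⁻¹ for the IgG.

You will therefore overestimate the antibody concentration in the conjugate by roughly 3% and underestimate its dye loading by about the same proportion. The apparent loading is 3 × 210,000/216,000, or about 2.9. To round down to 2.5, the reading would have to fall below 2.75, which would require roughly 19,000 M⁻¹ cm⁻¹ of extra absorption. That is about three times what four drugs supply, and more than you would get even with all eight interchain cysteines occupied.

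Thorough desalting removes the unreacted dye and drug-linker, and both products are measured in the same buffer with the same constants. The remaining difference of about 0.1 dye is comparable to ordinary scatter between preparations, so you don't need a drug correction at the precision you want.

Expect about 3.0 for the dye-only antibody and about 2.9 for the drug conjugate. To the nearest half dye, both read as three dyes per antibody.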